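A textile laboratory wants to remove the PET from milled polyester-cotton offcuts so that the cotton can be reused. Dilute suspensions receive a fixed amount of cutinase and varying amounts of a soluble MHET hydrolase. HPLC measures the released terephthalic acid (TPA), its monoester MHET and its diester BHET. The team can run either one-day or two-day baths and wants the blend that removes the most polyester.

Choose the dose separately for each bath length. Each dissolved PET repeat yields one aromatic product, so conversion is X = 192.2 g/mol × moles of (TPA + MHET + BHET) / initial PET mass. Free helper, even in small amounts, can hinder cutting from the outset, but it offers relief only once inhibitory MHET would have accumulated. Thus R = X(dose, t)/X(0, t) can start below one and recover late. Day one may favor no helper, despite dirtier product, and day two an intermediate dose. Evidence is mixed, so measure R on your fabric on both days.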